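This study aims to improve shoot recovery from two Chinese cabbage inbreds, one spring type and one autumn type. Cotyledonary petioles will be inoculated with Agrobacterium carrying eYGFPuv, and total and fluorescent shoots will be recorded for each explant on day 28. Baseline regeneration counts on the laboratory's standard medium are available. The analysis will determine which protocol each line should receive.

The primary contrast will be germination on 50 µM tenoxicam versus solvent, with three replicates of 50 infected explants per treatment and line. Later media will contain none, because dosing during co-cultivation or shoot induction is not expected to help. The outcome is total shoots divided by explants. A gain near 40% is plausible but thinly supported, so each line will be assessed separately.

Because infection lowers regeneration and raises the NAA optimum, baseline counts cannot select the medium. Standard and higher NAA levels will be ranked on inoculated explants at constant cytokinin.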